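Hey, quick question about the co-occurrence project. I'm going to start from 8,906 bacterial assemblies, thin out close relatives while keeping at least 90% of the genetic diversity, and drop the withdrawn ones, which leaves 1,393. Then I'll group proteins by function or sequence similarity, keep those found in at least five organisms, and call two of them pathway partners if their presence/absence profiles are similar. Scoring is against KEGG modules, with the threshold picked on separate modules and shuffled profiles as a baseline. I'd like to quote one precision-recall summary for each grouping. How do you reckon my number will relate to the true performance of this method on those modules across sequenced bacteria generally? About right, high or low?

My first thought is whether 1,393 genomes are enough, given how little of bacterial life has been sequenced. But your target is sequenced bacteria, so undiscovered lineages don't enter into it. What matters is whether thinning throws away much information. Profiles get their power from independent gains and losses of genes, and close relatives mostly repeat the same pattern. For your number to be substantially low, the discarded genomes would have to hold many additional independent events for these modules. With roughly 90% of the diversity retained across well over a thousand genomes, I'd expect you to be far into diminishing returns. A few rare modules may suffer, but the main limits, such as nearly universal genes and alternative enzymes for the same step, would persist with more genomes.

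Then I wonder about the opposite direction, since shared ancestry can make unrelated proteins co-occur, and shuffled profiles lose that structure. This makes the shuffled baseline easy to beat, but it doesn't inflate precision and recall measured against KEGG. Those spurious pairs count as false positives, just as they would in wider use.

I'd also worry about optimism from tuning, except that you pick the threshold on separate modules. A few proteins shared between modules are unlikely to give a single threshold much advantage. KEGG does favour well-studied pathways, but you are only claiming performance on those modules.

So I reckon your number will be about right for each grouping, and quoting one summary for each is reasonable. I'd state that it applies to those KEGG modules, using diversity-thinned genomes and groups present in at least five organisms, and give the fraction of tested pairs that are true partners so that readers can interpret the precision.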